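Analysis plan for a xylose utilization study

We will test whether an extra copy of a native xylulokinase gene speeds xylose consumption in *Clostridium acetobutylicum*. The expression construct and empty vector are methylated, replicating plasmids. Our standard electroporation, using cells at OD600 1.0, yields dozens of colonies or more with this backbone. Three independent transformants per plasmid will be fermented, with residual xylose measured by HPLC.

We will obtain the clones by our standard electroporation, confirm their plasmids and compare consumption rates, treating each clone as one replicate. Harvesting dense cultures becomes limiting when libraries or non-replicating vectors demand high efficiency. Such work warrants a fivefold larger culture, collected at OD600 0.2–0.25 and washed twice, although mixed results between laboratories mean that anyone adopting this should verify the gain locally. Our plasmids replicate and we need only three clones of each, so the existing yield is ample. Transformation efficiency will not enter the analysis.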